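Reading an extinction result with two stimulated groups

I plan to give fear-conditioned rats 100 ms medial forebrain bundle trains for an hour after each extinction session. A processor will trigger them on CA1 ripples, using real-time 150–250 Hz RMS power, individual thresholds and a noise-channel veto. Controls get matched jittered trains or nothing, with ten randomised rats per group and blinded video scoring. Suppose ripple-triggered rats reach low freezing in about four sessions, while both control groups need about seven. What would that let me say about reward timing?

Think of what your rat experiences during that hour. It settles, rests and produces ripples lasting roughly 50 to 100 ms. A detector needs part of that time to respond, so the train probably covers the end of the ripple and its immediate aftermath. The jittered rat gets the same amount of reward, mostly at other moments.

Your detector will miss some ripples and occasionally fire late or on noise. However, those errors make the two stimulated groups more alike, so they would shrink a difference. To create one, false triggers would have to dominate and track some other useful event, which is unlikely with individual thresholds and a noise veto. Your recordings can give you the actual latencies.

Triggered rats might also be rewarded for keeping still, since that is when ripples occur. If that carried into the test, though, it would increase apparent freezing, opposite to your result.

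You could therefore conclude that reward timed to ripples speeds extinction, by about three sessions here, while the same amount delivered with jitter gives no detectable benefit. That supports a real role for timing. Reinforcement of extinction replay is a plausible explanation, although you haven't measured what the ripples contained.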